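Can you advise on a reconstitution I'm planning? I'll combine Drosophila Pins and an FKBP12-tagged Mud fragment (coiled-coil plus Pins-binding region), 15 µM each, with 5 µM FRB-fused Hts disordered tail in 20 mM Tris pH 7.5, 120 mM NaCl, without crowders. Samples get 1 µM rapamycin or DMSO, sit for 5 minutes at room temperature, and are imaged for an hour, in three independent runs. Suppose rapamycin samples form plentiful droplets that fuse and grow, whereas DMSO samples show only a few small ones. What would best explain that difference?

Let's follow the rapamycin. At 1 µM, it meets 15 µM FKBP12 and should be almost entirely bound, leaving little to precipitate or masquerade as droplets. That complex then captures FRB-Hts, giving at most 1 µM tethered tail, or about one Mud in fifteen. Is that too little? Mud's coiled-coil oligomerizes and binds Pins, and the few DMSO droplets suggest that we are already near the phase boundary. A modest number of extra contacts can therefore have a large effect, and the droplets can draw on the untethered Pins and Mud too.

Could FKBP12 itself drive condensation or alter fusion? It is present equally in both samples, so it could shift their shared baseline, but explaining the difference would require drug binding to make a small fraction of this soluble domain much stickier. That is unlikely. The recruited FRB is likewise a small folded domain, and a much weaker candidate than the disordered tail, as an FRB-only control could confirm.

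Our best explanation is that rapamycin tethers the Hts tail to Mud, adding weak multivalent interactions that promote Pins–Mud phase separation. Fusion and growth support liquid-like condensates, while the sparse DMSO droplets reflect weaker condensation without enforced recruitment.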